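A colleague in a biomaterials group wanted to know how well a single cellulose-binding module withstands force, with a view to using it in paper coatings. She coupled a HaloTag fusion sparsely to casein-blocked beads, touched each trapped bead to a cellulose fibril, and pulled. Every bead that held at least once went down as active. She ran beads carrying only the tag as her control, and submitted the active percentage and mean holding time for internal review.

The main weakness is that one attachment was enough to qualify a bead. Covalent coupling does not prevent some protein from adsorbing to casein, and load pulling such protein off is the likely reason a bead binds only once. These beads exaggerate activity and may understate holding time. Her control has no cellulose-binding module, so it cannot show the effect. The evidence is qualitative and comes from an actin-binding protein, so she should test it on cellulose as follows.

1. Make a parallel batch without HaloTag ligand. Give it the same casein, complete fusion protein, washes and assay. Include protein-free beads as well.

2. Require at least two separate loaded events for activity. If the ligand-free batch passes, strengthen the washing or require more. Record one-event beads separately and count them among those tested, but drop their holding times.

3. Estimate the event rate k from beads that rebind. The chance of overlooking a real molecule in time T is exp(−kT)(1 + kT), so at four events per minute, ninety seconds misses under 2%. Confirm contact with the fibril throughout.

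4. Reduce the protein until the active fraction f is roughly 0.1. With λ = −ln(1 − f), the expected share of active beads bearing several molecules is 1 − λexp(−λ)/f, or about 5%. Repeat the calculation with one-event beads added for a cautious estimate.

5. Record tens of events per active bead, and use holding times only where every release occurs in one step. Beads with multistep release remain active. Compare their share with the calculated value, which it can exceed severalfold.

6. Check that ligand-free beads almost never qualify, that activity climbs with protein concentration, and that holding times agree from bead to bead.

If pulling permanently damages the module, or it rebinds too slowly to observe, she cannot use the repeat requirement. Even beads that pass every check do not establish that the binding unit is a monomer.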